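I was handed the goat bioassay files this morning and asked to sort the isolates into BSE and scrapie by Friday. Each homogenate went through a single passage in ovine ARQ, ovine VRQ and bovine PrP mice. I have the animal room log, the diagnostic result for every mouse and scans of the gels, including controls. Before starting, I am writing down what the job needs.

A rushed sort by band size could file real BSE under scrapie, since even reference goat BSE gives 21K in some recipients. It could also label scrapie as BSE, since scrapie often gives 19K in bovine PrP mice. I cannot assume our ARQ mice behave like another ARQ line merely because their PrP matches.

So the log comes first. After removing negatives lost before day 100, I need each line's fraction positive times its survival score. The positives' mean sets that score at 1.00 below 200 days, stepping to 0.83, 0.67, 0.50, 0.33 and 0.17 at 200, 300, 400, 500 and 600 days. I am looking for VRQ falling below both other lines, which flags BSE.

I will then count 19K, 21K and mixed brains individually, and check for BSE's heavy diglycosylation in bovine PrP mice. I can exclude BSE only if both kinds of evidence say scrapie. Conflicts and all-round poor transmission stay inconclusive. Support for this rule is modest and low titre can distort it, so I will try our controls first.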